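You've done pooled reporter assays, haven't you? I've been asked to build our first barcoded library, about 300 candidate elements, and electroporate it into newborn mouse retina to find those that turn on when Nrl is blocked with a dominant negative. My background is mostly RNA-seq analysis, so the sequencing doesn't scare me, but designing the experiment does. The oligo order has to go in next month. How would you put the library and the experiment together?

I haven't run one myself, but I'd compare barcode RNA/DNA ratios between dominant-negative and control retinas (repressor domain alone for a fusion, otherwise empty vector).

- Order 300-base oligos with about 200 bases of element, ten barcodes each, primer sites and internal cloning sites. Include scrambled negatives, known rod and cone enhancers, and several Nrl-independent references active at harvest, such as bipolar enhancers. Repressor fusions can lift even unrelated enhancers, which silent negatives may miss.
- Insert a minimal promoter and GFP between element and barcode, keep 100 colonies per construct, and sequence the pool.
- Electroporate at P0 with about 1 µg/µl each of library and effector, plus a red marker (five 80 V, 50 ms pulses in vivo).
- Harvest around P10, pooling four retinas for each of four replicates. Treat RNA with DNase, add UMIs and analyze with MPRAnalyze. Your construct may or may not raise the references, so require hits to rise significantly and clearly more than they do.

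Before ordering, check that the dominant negative lowers a Rho reporter and raises an S-opsin reporter. If it doesn't, use Nrl knockout retinas.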